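When does a signal stop telling you where its source is?

In PET imaging, injected cells can be loaded with radioactive metal and followed around the body. Those that die let the metal go, and it builds up in the skeleton. The scan then suggests more cells in bone than ever reached it.

In plant roots, a fluorescent reporter meant to stay within an internal compartment can partly remain free, possibly through faulty targeting. It spreads into adjacent cells, which seem to express the gene. Both signals have become separated from the cells that they were meant to identify.

**Exercise**

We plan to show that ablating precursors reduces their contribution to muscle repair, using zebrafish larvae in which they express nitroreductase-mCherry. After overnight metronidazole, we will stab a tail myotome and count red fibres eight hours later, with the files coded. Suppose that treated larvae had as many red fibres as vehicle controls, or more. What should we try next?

**Solution**

A stronger treatment is tempting, but the treatment itself may separate signal from source. Dying precursors, like the injected cells, can release their label. Injured fibres probably receive it, like the bone or the neighbouring root cells. Successful ablation could thus be mistaken for failure.

Following ablation, existing fibres can redden soon after injury and later fade, without any fusion. Repeat at the same dose, imaging identical myotomes before wounding, a few hours afterwards and daily for three days. Include unwounded myotomes in both groups. Exclude fibres already red, along with transient ones confined to treated wounds. Count those acquiring lasting label from about one to two days, which effective ablation should greatly reduce. Judge survival separately by counting intact mononucleate precursors against vehicle controls, omitting fast-moving, debris-filled phagocytes. Confirm with an independent reporter, since the transgene can miss some precursors.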